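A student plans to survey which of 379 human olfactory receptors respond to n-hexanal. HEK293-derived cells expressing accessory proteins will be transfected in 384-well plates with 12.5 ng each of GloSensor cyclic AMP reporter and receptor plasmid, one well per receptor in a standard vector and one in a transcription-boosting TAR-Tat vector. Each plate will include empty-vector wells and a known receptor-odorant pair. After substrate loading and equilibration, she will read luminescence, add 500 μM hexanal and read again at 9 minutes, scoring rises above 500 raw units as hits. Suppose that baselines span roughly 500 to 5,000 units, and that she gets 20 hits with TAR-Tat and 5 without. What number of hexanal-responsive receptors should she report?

Let's start with what a fixed cutoff assumes. It works for wells with similar baselines and similar noise, such as replicates of one receptor. Here we have 379 different receptors with differing constitutive activity, and baselines spanning tenfold. A rise of 500 units means doubling in a dim well but only 10% in a bright one.

Could we get 10% without odorant recognition? Quite easily, because GloSensor output shifts with temperature, continuing substrate equilibration, liquid addition and any general effect of solvent or 500 μM aldehyde on the cells. These changes tend to scale with baseline. A 15% drift gives 75 units in our dimmest well and 750 in our brightest. With one well per condition, we would need only about 4% of receptors to cross the line spuriously to explain all 15 extra hits.

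Now let's ask what TAR-Tat does. More receptor can reveal real responses, but it also raises constitutive cyclic AMP, moving wells into the range where drift scores as a hit. So both better sensitivity and an artefact predict more hits with that vector. Our empty-vector wells probably sit near the dim end and can look clean while bright wells drift over the cutoff. The positive control shows only that the assay can respond. We never see what each receptor does with vehicle alone.

She should therefore report no number of hexanal-responsive receptors yet, only 20 TAR-Tat candidates and 5 standard-vector candidates, with their overlap. The 20 probably include false positives, and real responders in dim wells may have been missed. We would plot fold change against baseline, reselect candidates on that basis, and retest each with hexanal and matched vehicle in the same vector. The number to report is those showing a concentration-dependent rise over their own vehicle wells, beyond any proportional change in receptor-free cells.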